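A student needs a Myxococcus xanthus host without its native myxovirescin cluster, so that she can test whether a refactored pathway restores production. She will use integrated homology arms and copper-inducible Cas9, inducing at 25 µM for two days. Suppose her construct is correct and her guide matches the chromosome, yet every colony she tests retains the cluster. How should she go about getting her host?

**1. Why is the usual response, discarding the guide, premature?**
Some guides that fail under mild induction work after a brief dose far above the growth-stopping copper level.

**2. What should she try?**
She should grow cells without copper, give them 200 µM for about 4 hours, and plate generously without copper.

**3. How should she judge the outcome?**
A rescued guide gives roughly 1–2% deletions, an estimate with little data behind it, so she should screen about 300 colonies by PCR. She should keep any confirmed deletion as her host, and replace the guide if none appears.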